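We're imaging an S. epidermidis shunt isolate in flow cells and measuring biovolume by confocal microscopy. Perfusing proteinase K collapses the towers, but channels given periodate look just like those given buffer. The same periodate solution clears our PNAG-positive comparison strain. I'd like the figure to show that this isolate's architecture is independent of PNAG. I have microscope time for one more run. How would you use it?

Spend it on dispersin B, which hydrolyzes PNAG's backbone. Periodate can spare PNAG-dependent structures while clearing another strain, whatever instrument records the result. Towers that collapse under protease may need PNAG too.

Assign replicate channels to dispersin B, periodate and their respective buffers at identical flow. Try the microtiter dose, 20 µg/ml at 30°C for 30 minutes, confirming activity on your comparison strain. Biovolume loss beyond buffer with this enzyme means your figure shows a mixed matrix.

Periodate works consistently for some groups and not others, so those paired channels also test its reliability in your system.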